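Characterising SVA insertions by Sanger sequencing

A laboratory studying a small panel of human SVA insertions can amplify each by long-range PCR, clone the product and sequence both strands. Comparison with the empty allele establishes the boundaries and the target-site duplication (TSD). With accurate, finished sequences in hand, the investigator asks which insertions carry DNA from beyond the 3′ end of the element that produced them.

The customary test demands 30 extra bases that map uniquely, and it undercounts. Genuine transductions can be about 9 bp, often just the parent's TSD, while longer ones may also match sibling insertions. Retain extra sequence of any length, disregarding poly(A) and isolated substitutions. Accept a short segment when it matches immediately beyond a plausible parent's tail, starting with that parent's TSD, and use unrelated SVA flanks to gauge chance matches. Where a longer segment has several hits, find its origin by excluding copies followed by poly(A) or enclosed with an SVA in one TSD pair.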